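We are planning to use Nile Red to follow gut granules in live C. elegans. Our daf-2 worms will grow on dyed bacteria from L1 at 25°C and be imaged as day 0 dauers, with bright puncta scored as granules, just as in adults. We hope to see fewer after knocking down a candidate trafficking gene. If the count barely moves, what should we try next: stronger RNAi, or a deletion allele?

The usual concern, that dauers cannot swallow dye, doesn't apply because yours will have eaten it throughout development.

I would look first at the scoring, which assumes that a stain keeps its meaning when the animal changes state. A label is only known to be selective among the structures it was tested against. Elsewhere it may pick up additional ones, whose behaviour then gets attributed to the target. In mouse colon, for instance, the standard markers for dendritic cells also select certain macrophages, which inflate the count and distort the cells' apparent functions.

Your hidden population could be lipid droplets. If they fill out the count, even a severe loss of granules might barely register, and you would dismiss a relevant gene.

There is a concrete reason to check. Fed C1-BODIPY-C12 marks gut granules most brightly in late non-dauer larvae, yet its bright structures in new daf-2 dauers are predominantly droplets. Whether Nile Red does likewise needs its own test. Before changing the knockdown, image daf-2 alongside daf-2; glo-4, which lacks gut granules, on dauer day 0 with identical dye and settings. If the puncta disappear, they were probably granules, and a deletion allele is worth trying. If they persist, use another granule marker, and see whether fixed Oil Red O staining reproduces the pattern, as it should for droplets.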